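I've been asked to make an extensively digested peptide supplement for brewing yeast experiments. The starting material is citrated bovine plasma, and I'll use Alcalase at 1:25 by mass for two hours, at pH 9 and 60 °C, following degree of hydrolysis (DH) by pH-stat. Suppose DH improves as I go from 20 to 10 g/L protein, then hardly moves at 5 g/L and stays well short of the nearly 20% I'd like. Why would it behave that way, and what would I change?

That is how untreated bovine plasma behaves under these conditions, and the flat stretch isn't the enzyme's limit. Dialysed plasma gets close to 20% anywhere from 5 to 20 g/L. Leaving it untreated costs about half of that at the top of my range and still about a third at the bottom. So I shouldn't blame too much substrate, or expect my thinnest mixture to solve the problem.

Why dialysis helps is an open question. It might carry away small solutes, perhaps salts, that hold back hydrolysis. It might also change the proteins, for instance by inactivating or precipitating protease inhibitors native to plasma. Seeing DH rise wouldn't tell me which, and I can't count on a fast desalting step doing the same job.

Nothing about this supplement requires untreated material. I'll put the plasma in 14 kDa cellulose tubing and change the surrounding distilled water until conductivity drops below 1 µS/cm. Then I'll reassay the protein and work out all my dilutions and Alcalase additions from that result.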